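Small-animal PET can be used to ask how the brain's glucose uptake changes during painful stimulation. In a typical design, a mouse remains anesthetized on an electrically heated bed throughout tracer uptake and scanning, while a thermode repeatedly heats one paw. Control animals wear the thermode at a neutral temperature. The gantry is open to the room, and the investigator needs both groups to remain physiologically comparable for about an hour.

Most people would connect the bed to a rectal feedback controller and consider the matter closed. This protects the core but leaves skin temperature unchecked. The mouse sheds heat over most of its body and regains it only where it touches the bed. The contact therefore exceeds core temperature by roughly the heat deficit (loss minus metabolism) divided by the product of contact area and conductance per unit area.

With floor heating alone, the underside can reach 44–47 °C while the back sits near 35 °C. Heat nociceptors are recruited from about 40–42 °C, so even the controls may receive continuous noxious input. Such input could also weaken paw responses through diffuse noxious inhibitory control.

The essential measurement is the temperature between skin and bed, directly above the heating element. Calibrate thin probes in their working position, move the animal into the gantry, and wait for its core to stabilize. Read that site, then the mid-trunk and front contacts, back, scalp and air. Report each separately, since a cool chest can disguise a hot abdomen in an average.

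If any contact is above about 39 °C, warm the surroundings. Merely turning down the bed would cause hypothermia. The preferred arrangement is a grid inside a chamber with independent floor and shell heating, holding the air near 36 °C. Check that rectum, back and belly remain within about 0.5 °C of target. Then compare them with the stimulus measured on the paw, which can fall short of its set point.

For completed scans, repeat the measurements with the original equipment and settings. Otherwise, disclose that skin temperature is unknown and may be a confound, noting that heated cradles can give ventral hot spots of 40–47 °C. That range rests on limited evidence from MRI cradles, and effects on imaging responses are unproven. Broad, even contact lessens the excess, so each bed needs its own check.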